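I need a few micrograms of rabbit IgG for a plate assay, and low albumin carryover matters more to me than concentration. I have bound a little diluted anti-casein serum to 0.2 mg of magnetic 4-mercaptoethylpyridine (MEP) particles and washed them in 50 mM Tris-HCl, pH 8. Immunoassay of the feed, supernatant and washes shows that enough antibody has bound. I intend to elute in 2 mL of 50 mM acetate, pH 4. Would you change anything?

Go ahead as planned. Weak acetate becomes a concern with crowded particles, around 20 mg/mL, where most antibody can stay bound and 0.5 M acetate may help more than extra acidity. Your suspension will be only 0.1 mg/mL, so each particle has two hundred times as much buffer. There is no reason to give up purity for a stronger eluent at the outset.

Mix for ten minutes, separate on the magnet, and neutralize the supernatant. Reports on MEP recovery are mixed, so use your immunoassay to compare the amount eluted with the amount bound.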